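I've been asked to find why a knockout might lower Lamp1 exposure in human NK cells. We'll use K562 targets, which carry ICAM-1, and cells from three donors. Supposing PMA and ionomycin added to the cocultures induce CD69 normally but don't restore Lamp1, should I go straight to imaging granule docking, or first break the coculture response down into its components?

I'd be judging one step by an output that needs several. Whenever that happens, failure of a supporting step gets charged to the one under study. Bacteria escaping a cell-wall-based containment system are undercounted on ordinary agar, probably because they burst before making colonies. They have escaped, but can't pass the test.

My supporting step is holding the target. In mouse T cells, PMA and ionophore bypass receptor signalling yet can leave strong degranulation dependent on integrins. If NK cells behave likewise, I could spend months imaging sound granules. That's only a suspicion, since even the T cell findings vary between labs.

So I'll break the response down first: no stimulus, drugs, targets, and both, with 10 µg/mL LFA-1 blocker or isotype. If drugs-only secretion is clear and normal but the target increment disappears, contact is the lead. I'll also count conjugates as a fraction of all NK cells, and test ICAM-1 adhesion and pulling before blaming docking.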